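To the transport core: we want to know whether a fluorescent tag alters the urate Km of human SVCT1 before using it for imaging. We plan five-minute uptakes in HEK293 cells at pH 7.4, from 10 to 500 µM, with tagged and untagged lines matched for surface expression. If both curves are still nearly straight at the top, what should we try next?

A tag can hold a protein inside the cell, but matching surface expression takes care of that concern.

The harder problem is that extending your range means changing the medium so that more substrate dissolves. Such changes are easily dismissed by adding up plausible harms, although those harms are guesses until activity has been measured.

Here the change would be to pH 10. Counting dianion formation and stress against it suggests that only about 40% of uptake would survive. Accepting that underestimate would leave you with two slopes and neither Km.

In practice, five-minute urate uptake by SVCT1 is about the same at pH 10 as at 7.4, for reasons nobody has established. The evidence is limited, and your fusion needs its own check. We would test both lines with 10 µM labelled urate at each pH in sodium-matched Krebs–Ringer, with 20 mM CAPS in the alkaline version, subtracting mock clearance separately.

If both ratios are near one, with intact cells and linear uptake, we would extend the series to 1.5 mM at pH 10. That is only around the human Km, so small tag effects could escape detection. Compare the two fits with confidence intervals, and report them as alkaline constants.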